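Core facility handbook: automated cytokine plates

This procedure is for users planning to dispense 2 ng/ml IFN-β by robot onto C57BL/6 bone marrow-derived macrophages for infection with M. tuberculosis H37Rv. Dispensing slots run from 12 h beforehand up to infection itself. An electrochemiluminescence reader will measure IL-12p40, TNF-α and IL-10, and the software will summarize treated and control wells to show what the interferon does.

A single "treated" average would merge opposite effects. IFN-β at infection decreases IL-12p40 and TNF-α, but dispensed 8 or 12 h earlier it increases both, TNF-α more weakly.

1. Book dispensing at −12, −8 and 0 h into separate wells, to capture both directions.
2. Program matching vehicle additions and medium handling, so that only IFN-β differs.
3. Infect all wells together and sample 24 h later, to equalize infection time.
4. Keep schedules apart even when IL-10 agrees, since it rises throughout. Export one comparison with infected vehicle per schedule.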